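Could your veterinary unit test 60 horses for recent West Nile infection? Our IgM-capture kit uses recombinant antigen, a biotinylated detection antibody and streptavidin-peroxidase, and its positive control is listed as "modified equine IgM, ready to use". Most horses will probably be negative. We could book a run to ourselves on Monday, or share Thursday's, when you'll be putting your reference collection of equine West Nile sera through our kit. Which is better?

On Monday, all your negatives would depend on one manufactured control whose route to a signal is unknown. An artificial stand-in may skip steps that real specimens require, and it then stays positive when those steps fail.

If "modified" means biotinylated, this control can bind the plate and streptavidin with no help from antigen or detection antibody. That design can let a chikungunya kit pass while missing every true positive. For your kit it is only a suspicion, but the cost would be infected horses reported as negative.

Take Thursday. We'll accept your negatives only if an independently confirmed West Nile IgM-positive horse serum reads positive in that same run. We'll pick a weak but steady one from the collection, plus a negative, after screening your lot on 8 to 10 known sera. We'll also run the kit control with and without antigen and detection antibody. Signal that survives their omission would show that it bypasses them. Whichever way that comes out, if our known positive is missed, we'll reject the run and retest your horses by another validated assay.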